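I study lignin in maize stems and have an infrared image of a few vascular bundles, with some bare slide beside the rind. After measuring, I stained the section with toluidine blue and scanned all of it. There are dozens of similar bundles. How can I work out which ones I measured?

Mark background in both images, using uncorrected absorbance for the infrared, and cluster the tissue at equal pixel size. Mutual information (MI) alone can favor glass-rich positions, since rind on glass scores as agreement even with a background class.

Instead, maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25 and one log base. The fractions b and m are background in both images and in exactly one, respectively. The last term vanishes when b = 0. This is unproven in plants, so inspect the overlaid bundles and vary α.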